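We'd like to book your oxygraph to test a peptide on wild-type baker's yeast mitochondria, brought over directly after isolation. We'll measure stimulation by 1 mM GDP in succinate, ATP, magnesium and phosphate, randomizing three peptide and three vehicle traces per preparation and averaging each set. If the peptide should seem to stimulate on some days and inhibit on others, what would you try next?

I'd examine which condition opens each session. Your draw gives one group sole use of the freshest sample, and if that sample is unlike the rest, the apparent effect reverses with the luck of the draw.

For these mitochondria, the opening GDP response can be about 2.3 times baseline, against a lasting 1.25 or so afterwards. An inert peptide would then appear to double the increment when it leads, and roughly halve it otherwise.

Rather than booking extra days, lengthen each session, because no ordering cancels this drop within a preparation. Start with an untreated GDP trace for separate reporting. Resume with vehicle after 15–30 minutes, until back-to-back increments agree within your usual repeatability. Then run the comparison in balanced order, replicating enough for an increment near 50 nmol O/min/mg, and confirm stability with a closing vehicle trace.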